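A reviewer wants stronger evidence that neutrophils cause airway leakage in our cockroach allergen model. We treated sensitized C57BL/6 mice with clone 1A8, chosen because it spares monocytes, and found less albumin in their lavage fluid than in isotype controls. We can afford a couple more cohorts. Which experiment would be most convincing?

Most people would first repeat the depletion with better proof that neutrophils vanished. That cannot settle it, because allergen-recruited eosinophils can also bear Ly6G and vanish with them. Sometimes most are positive, though the evidence is small-scale and your model may differ.

Spend the first cohort on finding out what happens to eosinophils. Assess their Ly6G in challenged mice that never received 1A8, including a fluorescence-minus-one control for dim signal. Then obtain absolute eosinophil, neutrophil and CD4 T cell numbers in both groups with no Ly6G gating. For eosinophils, use high side scatter, CD11b, Siglec-F and low CD11c, backed by cytospins. The percentage lost equals 100 × (1 − treated count / isotype count).

If eosinophils are untouched, you have support for your claim. Otherwise, spend the second cohort on anti-CCR3 versus its isotype. Show that neutrophils survive and eosinophils fall at least as far as with 1A8. Persistent leakage strengthens your case. Reduced leakage means eosinophils could account for both effects, so tell the reviewer that the result implicates Ly6G-expressing cells, possibly of both types.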